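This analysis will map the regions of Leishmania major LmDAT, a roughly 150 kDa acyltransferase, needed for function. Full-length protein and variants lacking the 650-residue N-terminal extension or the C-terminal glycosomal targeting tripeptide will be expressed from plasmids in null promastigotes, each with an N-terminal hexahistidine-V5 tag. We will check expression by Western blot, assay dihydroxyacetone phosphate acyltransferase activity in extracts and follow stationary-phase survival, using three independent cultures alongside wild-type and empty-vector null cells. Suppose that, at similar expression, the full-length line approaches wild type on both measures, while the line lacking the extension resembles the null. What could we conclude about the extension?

Removing 650 residues takes away nearly half of the protein, so the remainder could accumulate normally yet fold or assemble incorrectly. A Western blot would not reveal this. That is a realistic explanation for the defect, but it concerns why the extension is needed and leaves the requirement itself intact.

The deletion might also disturb delivery to glycosomes. However, the variant retains its C-terminal targeting tripeptide, and mislocalization alone would not readily explain loss of activity in whole-cell extracts supplied with substrates. Interference from the tag is also unlikely. Although it sits closer to the catalytic region in the truncated protein, it is small, and rescue by the tagged full-length protein shows that the tag and plasmid system are compatible with function.

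The result would therefore support the conclusion that the N-terminal extension is required for LmDAT acyltransferase activity and for its ability to support stationary-phase survival, with reduced protein abundance excluded as the explanation. It would not show that the extension participates directly in catalysis or has a separate survival function, since loss of enzyme activity could account for the poor survival. Smaller deletions would help locate the essential portion.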